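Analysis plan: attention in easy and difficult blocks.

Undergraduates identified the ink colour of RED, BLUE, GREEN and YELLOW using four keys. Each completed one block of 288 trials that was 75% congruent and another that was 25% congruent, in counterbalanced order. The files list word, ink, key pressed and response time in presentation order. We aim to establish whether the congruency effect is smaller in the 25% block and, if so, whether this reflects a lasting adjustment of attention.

A quick analysis would credit sustained control with whatever survives adjustment for the preceding trial. However, a word retrieves the response from its own latest appearance, often several trials back, and speeds responding if that response is needed again. With k colours and congruent proportion p, such matches have probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. Our gaps are therefore two thirds and zero, which can create an interaction unaided.

1. Before any exclusions, we will locate each word's latest earlier appearance within participant and block, at any lag and in any ink.
2. We will set `match`, our key covariate, to +0.5 when the response on that appearance equals the one now required, and −0.5 otherwise.
3. We will code congruency as ±0.5 for that appearance (`last_cong`), the preceding trial (`prev_cong`) and the current trial (`cong`).
4. We will exclude each word's first appearance per block, and trials with an error at any of those three points.
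5. If block position moderates the interaction, we will analyse first blocks separately.
6. We will fit a multilevel response time model with `cong * block_type`, then separately add `cong * prev_cong`, `match` and `cong * last_cong` on identical trials, reporting each congruency-by-block estimate and confidence interval.
7. Because `cong * last_cong`, representing retrieved control states, overlaps with `match`, we will fit both together, drop each and compare fit. Complete separation is impossible, since two congruent appearances always share a response.

Adding `match` should shrink the interaction by about two thirds of the matching benefit. If the interaction disappears, we will conclude that retrieving the latest episode suffices, without ruling out control in other designs. Any remainder could be control or contingency learning. Findings vary across laboratories, so the analyst must check the predicted shrinkage against the observed change.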